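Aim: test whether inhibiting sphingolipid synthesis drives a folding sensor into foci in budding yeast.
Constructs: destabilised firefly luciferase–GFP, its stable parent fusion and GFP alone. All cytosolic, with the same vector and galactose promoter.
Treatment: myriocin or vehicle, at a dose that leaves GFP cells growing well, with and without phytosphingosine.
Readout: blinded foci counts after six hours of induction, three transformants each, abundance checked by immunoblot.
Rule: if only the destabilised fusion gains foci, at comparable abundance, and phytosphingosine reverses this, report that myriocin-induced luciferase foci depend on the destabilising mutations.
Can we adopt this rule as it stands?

Six hours on galactose is roughly two or three yeast doublings, enough to build up plenty of sensor and to dilute existing sphingolipids appreciably once synthesis is inhibited. The promoter is strong, so the destabilised fusion may sit near its solubility limit, where even a twofold change in concentration could shift foci counts considerably. Myriocin could cause such a change by altering galactose uptake or growth. Your rule, though, applies only at comparable abundance, and the immunoblots can detect a difference of that size.

High expression might also produce some foci in vehicle. Because you require a gain over that background, these would not be mistaken for a drug effect. A background near saturation could hide a response, but the rule would then simply go unmet. Blinding handles the subjective boundary between a bright patch and a focus, and three transformants guard against one clone with unusual expression.

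Could the foci come from something other than the mutations? Clustering driven by the tag should appear with GFP alone, and clustering driven by luciferase itself, or by a fusion roughly three times the size of GFP, should appear with the stable parent. All constructs are cytosolic, which removes luciferase's native peroxisomal targeting as an explanation. Good growth of the GFP cells argues against general collapse at this dose. Cells carrying the unstable protein might be more stressed by the drug, but that extra sensitivity would itself depend on the mutations, so your statement would survive.

Phytosphingosine enters the pathway downstream of the enzyme myriocin blocks, so reversal supports action through sphingolipid synthesis, and the vehicle arm with phytosphingosine shows what the supplement does by itself. This would not identify the responsible lipid, prove that the foci are insoluble aggregates, or show that native proteins misfold. Your proposed sentence claims none of those things. It rests on comparing two fusions that differ by the destabilising mutations, under the same treatment and at similar levels.

Yes, you can adopt the rule as it stands.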